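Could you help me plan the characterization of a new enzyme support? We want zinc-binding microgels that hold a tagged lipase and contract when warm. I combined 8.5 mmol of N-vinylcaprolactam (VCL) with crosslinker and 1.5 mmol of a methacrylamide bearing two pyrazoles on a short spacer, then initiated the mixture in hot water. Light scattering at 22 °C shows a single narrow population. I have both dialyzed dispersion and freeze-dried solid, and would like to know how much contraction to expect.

The short spacer stands out, especially with 15 mol% comonomer present at initiation. That combination can produce nearly pure comonomer particles, so I would expect little or no contraction. Although the faster methacrylamide might seem destined to form a core beneath a VCL shell, it can exclude VCL entirely, and additional pyrazoles tend to worsen the enrichment. A narrow size distribution cannot reveal this.

Please save your lipase until you have worked through this plan.

First, find out what the solid contains. Put a weighed mass, m grams, in deuterated chloroform with s moles of benzyl benzoate and collect a proton spectrum. Look for poly(VCL) signals, and find a pyrazole resonance above 6 ppm that overlaps nothing else.

Second, do the mass balance. If P and S are the pyrazole and standard integrals divided by their proton counts, comonomer moles are n = sP/S. With comonomer molar mass M, and crosslinker neglected, VCL moles are v = (m − nM)/139.2. Your actual comonomer fraction is n/(n + v).

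Third, size the dispersion at 20 and 50 °C. No change, together with no poly(VCL) signals, means the support needs remaking. Larger, more polydisperse particles point to aggregation, which could obscure contraction.

Fourth, if you remake it, use a long-spacer pyrazole methacrylate, which should retain the intended VCL content. We cannot yet say whether the spacer or the polymerizable group deserves the credit. If the short spacer is essential, reduce its feed or introduce it around three minutes into the VCL and crosslinker polymerization. Expect only partial correction from the delay, and let NMR guide further changes. Reimage the product in case its shape has altered.

Finally, once a batch contracts, measure the whole temperature curve. Support it with turbidity, loss of poly(VCL) signal intensity in warm heavy water, and reswelling on cooling.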